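A darker spot on an S9.6 antibody blot is easily read as more DNA:RNA hybrid. It may instead reflect double-stranded RNA, which escapes the usual cleanup and binds the same antibody. Because this contaminant can vary with the bacterial strain, even a reproducible difference may mislead.

An infrared measurement of polymer bonded to cellulose can deceive as well. Unattached polymer particles are caught in the cellulose as it precipitates, and no rinsing dissolves them, so the bonded amount looks far too large. In both cases an impurity outlasts purification and then registers as the target. We ask users to bear this in mind when budgeting.

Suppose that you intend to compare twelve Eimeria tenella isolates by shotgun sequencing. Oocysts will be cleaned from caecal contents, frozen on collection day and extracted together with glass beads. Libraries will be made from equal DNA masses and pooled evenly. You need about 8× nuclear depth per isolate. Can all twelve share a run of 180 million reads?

Dividing up the run this way relies on bulk DNA standing for parasite DNA, and a bulk figure promises too much whenever other material contributes. Host and bacterial DNA are here what the RNA and loose particles are above. Each isolate could receive its 15 million reads and still fall far short of 1×.

Those impurities are digested or spun out, whereas the remedy here is storage, which probably lets foreign DNA decay. About five weeks can multiply the tiny nuclear coverage from fresh oocysts roughly fortyfold. Most of the increase comes well after sporulation, and organellar reads cost little.

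Skip the early freezing, and agitate each cleaned isolate in 2% potassium dichromate at about 21°C for five weeks before washing and extracting. You can then provisionally budget 9× per 15 million reads, which just accommodates twelve. That estimate rests on little evidence, so order a shallow pilot and set the final pool from each library's nuclear mapping fraction.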